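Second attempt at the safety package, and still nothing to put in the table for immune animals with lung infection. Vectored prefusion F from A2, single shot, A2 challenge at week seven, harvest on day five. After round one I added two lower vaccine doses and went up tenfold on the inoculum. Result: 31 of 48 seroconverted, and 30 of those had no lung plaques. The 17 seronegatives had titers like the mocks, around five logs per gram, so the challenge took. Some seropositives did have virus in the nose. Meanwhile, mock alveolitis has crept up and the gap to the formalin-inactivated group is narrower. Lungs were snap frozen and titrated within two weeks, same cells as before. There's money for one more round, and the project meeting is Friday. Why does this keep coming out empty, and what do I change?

Most likely, any response you can detect is already enough to protect the lung against matched A2. Lowering the dose mainly turned responders into nonresponders, while the nose, which is harder to protect, still broke through. The bigger inoculum didn't overcome that and probably caused the extra mock alveolitis.

For the last round, combine a subgroup B challenge with marginal vaccination. Give 10^5 PFU of RSV B Wash 18537 at week seven and keep the day five harvest. You need both changes, because F antibodies cross-protect well at higher doses. Aim for a dose where about three quarters seroconvert. For Ad26, that means roughly 2×10^5 to 6×10^5 particles, favoring the lower end. The window is narrow and may differ for your vector, so spend part of the money on a pilot in two- to threefold steps. Size groups from its yield: if 40% are seropositive and infected, getting 20 takes about 50, plus a margin. Trim the high doses but keep one protective group, and challenge mock, prior infection and formalin-inactivated controls with the same strain. Compare seronegative infected, seropositive infected and protected animals separately with each control, since pooling can hide a small rise in alveolitis.

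Before Friday, plot individual antibody titers against lung virus, nasal virus and alveolitis. Test the 17 seronegatives with a sensitive prefusion F ELISA and look at their histology and cytokines. If they were primed, they are the breakthrough animals you need. Also check for antibody neutralizing virus during homogenization, by spiking known virus into seropositive and mock homogenates. Run lung RT-qPCR for NS1 against unchallenged lung too, since plaque-negative lungs often contain viral RNA. Report it separately, as RNA doesn't prove infectious virus and can be residual inoculum. Freezing is an unlikely culprit with mocks at five logs.

If the pilot yields too few, let immunity wane, bleeding monthly and challenging with age-matched controls as titers approach your one breakthrough animal's, by five or six months at most. Vectored responses can be durable, though. Passive transfer of graded immune serum is the most controllable way to get partial protection, but it omits vaccine-primed T cells, so treat it as supporting evidence.

On Friday, present 30 of 31 seropositives without detectable lung virus, with histology grouped by immune status, and propose taking the B strain plan to the regulator before spending the money. If pathology is clean across the dose range and the positive control still separates, what you have may be enough, even with that row nearly empty.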